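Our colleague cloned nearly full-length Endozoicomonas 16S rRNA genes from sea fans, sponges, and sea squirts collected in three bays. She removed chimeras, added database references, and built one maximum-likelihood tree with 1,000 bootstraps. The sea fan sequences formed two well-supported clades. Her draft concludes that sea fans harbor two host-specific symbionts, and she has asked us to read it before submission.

The two clades could be one organism. Endozoicomonas can carry divergent 16S copies, and each clone captures only one. Neither chimera removal nor bootstrapping detects this.

She should align her clones and references of at least 1,400 bases with individual copies from complete genomes, looking for blocks of differences that separate copies within a strain and recur across strains. Those positions let her assign every sequence, references included, to a copy type. She should set ambiguous sequences aside, keep the type commonest among references, and count losses per host. Roughly a third may go, and any abundant second type deserves its own analysis.

Her single tree is also insufficient, because methods can disagree on about two-thirds of splits even after filtering. She should realign with Hahella and Zooshikella as outgroups, infer maximum-likelihood, parsimony, and Bayesian trees, and claim specificity only for clades in their strict consensus, preferably those spanning several animals and bays.

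Finally, she should mark copy types on an unfiltered tree containing the genome copies. If one strain appears in both sea fan clades, their separation cannot indicate two symbionts.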